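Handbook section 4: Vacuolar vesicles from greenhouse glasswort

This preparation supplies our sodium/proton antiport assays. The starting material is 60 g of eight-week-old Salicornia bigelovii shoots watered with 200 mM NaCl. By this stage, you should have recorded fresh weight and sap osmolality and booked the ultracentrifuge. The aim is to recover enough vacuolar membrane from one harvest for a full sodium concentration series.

Bands form where vesicles meet sucrose of their own density. For this plant's tonoplast, that is roughly 1.11–1.13 g/mL (26–31% w/w), so a standard 22% layer lets most through. The range is only an estimate, and pumping there needs confirming.

1. Match the buffer to sap osmolality with sucrose to limit osmotic shock. Keep magnesium and EDTA unchanged so that endoplasmic reticulum bands consistently.
2. Run microsomes on continuous 20–45% sucrose (100,000 × g, 14 hours, 4°C), letting each membrane find its level.
3. Read twelve equal fractions on the refractometer, because position gives only approximate density.
4. Blot all fractions for V-ATPase and calculate their shares of the total, because purity can conceal poor recovery.
5. Probe for plasma membrane, thylakoids, mitochondria and endoplasmic reticulum, which may overlap deeper cuts.
6. Set routine steps just lighter and denser than the V-ATPase peak, and harvest between them, where tonoplast accumulates.
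7. Skip carbonate and urea to preserve transport. Verify sealed, active vesicles by ammonium-reversible, bafilomycin-sensitive quenching.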